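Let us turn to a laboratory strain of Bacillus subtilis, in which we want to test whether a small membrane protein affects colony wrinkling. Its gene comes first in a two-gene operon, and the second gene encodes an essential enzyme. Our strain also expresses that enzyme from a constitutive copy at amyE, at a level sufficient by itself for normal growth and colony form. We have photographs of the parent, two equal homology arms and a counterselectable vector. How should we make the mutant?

The standard choice is an unmarked in-frame deletion, and its weakness is that a preserved frame does not guarantee expression of the next gene. You can remove an internal promoter or make the message unstable. If the cell depends on that message for an essential product, your mutants die and you wrongly blame the target. In that setting, you would consider leaving in a resistance cassette with its promoter directed downstream.

Now ask whether our cells depend on that message for the enzyme. They do not, because the copy at amyE supplies enough by itself. Even if our deletion silenced the native copy, the enzyme would still be made. A cassette would add a permanent marker without solving any problem, so we go ahead with the standard deletion.

First, join the arms so that a few codons from each end of the target remain in frame. Keep the next gene's ribosome-binding site and start codon, as you always would. Second, introduce the vector, select integrants and verify where it went. Third, grow several separate cultures without selection to allow the second crossover, and then counterselect.

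Fourth, test a couple of dozen colonies by PCR with primers outside the arms. If the deletion carries no cost, expect roughly half to have it. Fifth, sequence the junction, confirm that the vector and the intact target are gone, and check that the amyE copy is still present.

Sixth, grow the mutant beside its immediate parent, which has the same amyE insertion, and compare wrinkling. If they differ, put back the membrane protein gene alone at another site and see whether the parental appearance returns.

What if you recover only wild type? With n independent segregants, your 95% upper bound on the mutant frequency is about 3/n. If that is well below one half, examine the construct, the balance between crossovers and the importance of the target itself. The essential enzyme is already provided for.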